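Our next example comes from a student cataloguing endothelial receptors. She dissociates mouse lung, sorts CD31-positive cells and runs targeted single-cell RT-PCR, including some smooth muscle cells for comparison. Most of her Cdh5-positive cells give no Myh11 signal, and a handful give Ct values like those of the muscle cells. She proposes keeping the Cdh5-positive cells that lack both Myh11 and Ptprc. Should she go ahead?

Notice that Myh11 is undetected in most of these lung cells. Requiring its absence causes trouble when nearly every candidate carries a trace, as can happen in freshly isolated aortic endothelium. There, the rule can wipe out the population, and you must compare levels with real smooth muscle. She has no such background. Her few positives are as strong as muscle, which suggests contaminants or doublets. So yes, she should remove every cell with detectable Myh11 or Ptprc, count the losses, and catalogue receptors in the Cdh5-positive cells that remain.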